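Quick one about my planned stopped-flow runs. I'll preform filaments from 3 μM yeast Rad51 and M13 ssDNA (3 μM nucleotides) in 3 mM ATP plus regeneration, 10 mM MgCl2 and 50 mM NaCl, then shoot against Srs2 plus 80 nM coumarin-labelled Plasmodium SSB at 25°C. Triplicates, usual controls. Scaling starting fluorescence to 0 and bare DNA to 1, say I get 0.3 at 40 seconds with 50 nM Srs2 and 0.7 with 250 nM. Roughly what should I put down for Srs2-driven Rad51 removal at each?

The scale is linear only if the reporter can cover all the DNA released. At roughly 60–65 nucleotides per tetramer, 3 µM nucleotides provides about 50 nM sites. Taking 80 nM SSB as tetramers, with concentrations quoted on the same mixing basis, there is about a 1.6-fold excess. Binding is tight and should take under a second, so the reporter neither runs out nor lags at 40 seconds.

SSB might also displace Rad51 itself. However, it mainly captures DNA already vacated, and needs a gap many Rad51 monomers long to wrap fully. With regenerated ATP, 10 mM magnesium and 3 µM Rad51 against 1 µM binding sites, such gaps should open slowly. The background is probably small over 40 seconds, and the usual no-Srs2 trace measures it directly. A fixed SSB concentration also cannot by itself explain the rise with Srs2.

The spare 2 µM Rad51 could rebind behind Srs2, but rapid SSB capture limits this, and the readout is net clearance.

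The values to record are about 30% net removal at 50 nM Srs2 and 70% at 250 nM after 40 seconds, less any small no-Srs2 rise. These correspond to roughly 0.3 and 0.7 µM of initially bound Rad51 at the stated concentrations.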